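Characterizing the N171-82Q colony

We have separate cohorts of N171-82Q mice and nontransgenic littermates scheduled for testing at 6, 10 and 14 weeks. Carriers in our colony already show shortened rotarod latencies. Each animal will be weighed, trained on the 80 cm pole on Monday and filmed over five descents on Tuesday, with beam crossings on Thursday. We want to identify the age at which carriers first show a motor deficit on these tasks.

A descent time adds together hesitation, turning and travel. Disease can prolong each, but sliding, weak braking or eagerness to get down may shorten the total, although these explanations are untested. Looking only for slowing could therefore date onset too late.

1. Predict each age separately and test two-sided. Carriers may be faster at 6 and 10 weeks, with males becoming slower by 14, so keep the sexes apart.
2. Extract starting latency, turning time and total time, and tally slides, falls and beam slips. The errors help distinguish skill from lost control.
3. Analyze controlled descents on their own as well, listing exclusions by genotype, because averaging the four quickest trials can favor slides.
4. Rerun the analysis with carriers within two standard deviations of mean control weight, since size could affect descent.
5. Judge onset from times, errors and rotarod scores together. Quick, error-prone runs may be the first abnormality.
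6. Verify the age pattern in a pilot on our pole. It rests on one laboratory's work, and pole findings elsewhere are mixed.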